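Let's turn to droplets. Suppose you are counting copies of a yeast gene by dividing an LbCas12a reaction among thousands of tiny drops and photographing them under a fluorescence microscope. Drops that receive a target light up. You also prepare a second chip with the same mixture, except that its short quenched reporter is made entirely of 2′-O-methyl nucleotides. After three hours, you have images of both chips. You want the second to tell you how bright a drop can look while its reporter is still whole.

Can it tell you that? Probably not, because activated LbCas12a cuts fully 2′-O-methyl reporters, whatever the size of the container. An all-phosphorothioate reporter gets cut too. Control drops holding a target can therefore glow, and if you set your cutoff above them, you risk discarding dim true positives.

Make that reporter from locked nucleic acid, or LNA, at every position. With only a few LNAs, you get slower cutting or cutting at preferred sites.

Now, the evidence is limited and labs don't all agree, so test yours in bulk first. Use 50 nM enzyme, 50 nM guide, 20 nM target and 200 nM reporter at 37 °C, for longer than your three hours. Subtract the no-target signal from the signal with target. Divide by the gap between that no-target signal and an equal amount of fully digested, identically labeled DNA reporter. You want zero within noise, while plain DNA in a neighboring well rises strongly. Then confirm on a denaturing gel that no shorter bands appear over time.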